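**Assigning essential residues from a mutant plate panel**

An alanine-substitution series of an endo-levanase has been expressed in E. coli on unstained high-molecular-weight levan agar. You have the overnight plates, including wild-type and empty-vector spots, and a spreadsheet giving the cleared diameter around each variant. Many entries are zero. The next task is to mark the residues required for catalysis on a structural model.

Rescore the plates for turbid halos before calling any residue essential. A zero can conceal a highly active variant, because limited levan cleavage can thicken the haze in the agar. Treat clouding or clearing as provisional activity. Confirm it by thin-layer chromatography of melted halo plugs, looking for a series of oligosaccharides absent from remote and empty-vector agar. Start with the wild type, since these appearances may vary between enzymes. Base the structural map on initial reducing-sugar release per amount of enzyme, as halo clarity cannot reliably rank the variants.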